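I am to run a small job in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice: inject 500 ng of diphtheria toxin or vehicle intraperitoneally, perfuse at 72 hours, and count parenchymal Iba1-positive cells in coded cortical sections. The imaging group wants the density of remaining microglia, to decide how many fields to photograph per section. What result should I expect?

This is removal by marker, with the whole animal exposed, so cells sharing the markers may be swept in and their effects assigned to the target. It reminds me of streptococcal sugar probes, which inflate counts of specific B cells by staining others, probably through sialic acid receptors.

I do expect bystanders. Lung interstitial macrophages express both genes and are lost at about a tenth of this dose. To attribute a phenotype to microglia, I would need a pilot with tissues chosen from body-wide expression, low doses and early harvests.

But I am only asked how many microglia remain, counted directly in cortex. Lung cells cannot enter that tally, and it is the right number for planning photographs whatever happens elsewhere. I expect fewer than with vehicle, without assuming that most will go. I'll inject and count as planned.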